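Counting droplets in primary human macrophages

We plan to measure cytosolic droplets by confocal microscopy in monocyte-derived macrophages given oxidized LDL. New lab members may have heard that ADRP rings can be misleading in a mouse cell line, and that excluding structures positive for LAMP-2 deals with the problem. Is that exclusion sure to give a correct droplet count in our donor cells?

Most people would begin by counting ADRP rings. In RAW264.7 cells fed cholesteryl hemisuccinate-enriched LDL, that may overestimate droplets, because rings form although storage is likely mainly endolysosomal. Results differ between labs even there, and for primary cells or oxidized LDL the effect is a reason to check. LAMP-2 exclusion is the first thing to try, with no guarantee.

1. Prepare acetylated-LDL wells from each donor, because you need a droplet reference.
2. Co-stain ADRP, LAMP-2 and Bodipy after confirming that one permeabilization preserves them all, since different treatments could favor different structures.
3. Inspect profiles in single slices, because LAMP-2 peaks bracketing Bodipy indicate an endolysosome. Shared rings make ADRP alone unreliable, while separate rings mean two populations.
4. Set the LAMP-2 threshold to leave reference droplets negative, so that background does not disqualify real ones. Count only ADRP-positive, LAMP-2-negative structures.
5. Record each class's share of Bodipy volume per cell, separating double-positive and unresolved structures so that ambiguity stays visible.

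Use this count as your working estimate, and report the co-staining with it.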